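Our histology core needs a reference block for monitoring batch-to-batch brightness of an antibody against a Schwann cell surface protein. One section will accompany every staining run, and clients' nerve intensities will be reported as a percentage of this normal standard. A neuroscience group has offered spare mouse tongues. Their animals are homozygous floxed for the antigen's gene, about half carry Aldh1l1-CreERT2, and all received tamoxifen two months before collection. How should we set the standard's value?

Sort the tongues by genotype and build the block only from Cre-negative animals. Although it is known as an astrocyte driver, Aldh1l1-CreERT2 can deplete a floxed protein in tongue nerves, whose Schwann cells express Aldh1l1.

To see the consequence, call normal nerve brightness B. Schwann cells contribute a share f, and a fraction r of them lose both gene copies, so B × f × r is no longer replenished. With half-life h, the proportion of that pool lost by time t is 1 − 2^(−t/h). A Cre-positive standard thus reads approximately B × q, where q = 1 − f × r × (1 − 2^(−t/h)).

Dividing by that standard inflates every client's result by 1/q. If q were one half, normal tissue would be reported as twice normal.

Do not try to correct with an assumed q. The evidence comes from one floxed protein and does not fix the efficiency in healthy tongue. To check these donors, co-stain for Aldh1l1 and S100, then compare background-subtracted antigen signal within S100 outlines between genotypes, averaging by animal.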